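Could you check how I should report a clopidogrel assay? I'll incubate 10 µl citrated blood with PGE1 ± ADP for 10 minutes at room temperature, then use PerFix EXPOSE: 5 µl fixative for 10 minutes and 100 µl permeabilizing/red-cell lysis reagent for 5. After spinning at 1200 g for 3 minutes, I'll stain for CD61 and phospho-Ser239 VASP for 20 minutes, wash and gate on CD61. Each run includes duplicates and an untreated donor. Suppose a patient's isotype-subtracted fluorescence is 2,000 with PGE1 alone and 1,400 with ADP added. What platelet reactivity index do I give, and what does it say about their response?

I'll begin with what the two tubes measure. PGE1 raises cyclic AMP and drives VASP phosphorylation, while ADP opposes this through P2Y12. If clopidogrel has blocked that receptor, ADP removes little of the signal. The index is the fraction removed, here (2,000 − 1,400) / 2,000, or 30%.

My first question is whether a preparation designed mainly for leukocyte phosphoproteins suits platelets. It relies on cells surviving lysis and pelleting afterwards, and platelets are much smaller and sediment more slowly. However, 1200 g for three minutes over such a short liquid column should recover plenty, and CD61 separates them from red-cell debris. Since I'm reading fluorescence per platelet, losing some barely matters unless the loss selects different populations in the two tubes.

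The method also relies on fixation preserving phosphorylation and on the antibody reaching its target. Platelet VASP is abundant and accessible after permeabilisation, and fixation precedes lysis, so ADP released from red cells arrives too late to signal. Any proportional change in staining efficiency cancels in the ratio. For the true index to reach 50%, the ADP tube would have to read 1,000, so I'd need a 40% inflation of that tube alone. Inactive ADP could do that, but it would also lower the untreated donor's index, which should be roughly 70% or more.

With that donor behaving normally, I'd report a platelet reactivity index of 30%, indicating substantial P2Y12 inhibition and a good response to clopidogrel. It is well below the usual 50% threshold for high on-treatment reactivity. I'd name the method on the report, because that threshold comes from the standard commercial assay, but a modest difference between methods would not change this reading.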